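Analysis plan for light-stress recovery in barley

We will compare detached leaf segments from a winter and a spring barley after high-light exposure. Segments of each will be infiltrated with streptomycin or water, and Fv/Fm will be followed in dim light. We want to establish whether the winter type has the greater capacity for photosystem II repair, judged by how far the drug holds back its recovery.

The de-epoxidation state (DEPS) will be analysed alongside Fv/Fm. In detached Arabidopsis, pea and tobacco leaves, streptomycin slows zeaxanthin epoxidation after moderate stress, even with Fv/Fm unchanged from controls, and largely stops it after severe stress. Spinach shows no effect after moderate stress, so we will assume neither that barley shares the response nor that it escapes it. A fluorescence comparison alone could mistake a difference in retention for one in repair.

Separate replicates of each barley and treatment will be taken before exposure, at its end and over 4 h of recovery, extended to 16 h for severe stress. Each will be darkened for 5 min, measured and frozen in liquid nitrogen. Centrifuged, filtered acetone extracts will be run by reversed-phase HPLC. DEPS will be 100 × (Z + 0.5A)/(V + A + Z), using zeaxanthin, antheraxanthin and violaxanthin respectively.

The deciding comparison is streptomycin against water within each barley. We will rank the two for repair only if DEPS matches throughout recovery in both, and will report the ranking as confounded if the drug keeps DEPS higher in either.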